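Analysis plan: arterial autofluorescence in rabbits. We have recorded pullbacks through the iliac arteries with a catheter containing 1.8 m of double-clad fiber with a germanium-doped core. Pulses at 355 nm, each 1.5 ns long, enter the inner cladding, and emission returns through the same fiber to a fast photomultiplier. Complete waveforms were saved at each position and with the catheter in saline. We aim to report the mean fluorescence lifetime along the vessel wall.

We will analyze only the later pulse in each waveform. The fiber fluoresces in the wall's spectral bands, so whole-record lifetimes would be too short despite filtering. With cladding launch, however, this background comes mainly from the launch end as an early burst. Wall emission follows one round trip later, about 18 ns here. We will open a time gate in the intervening valley, subtract the constant baseline, and retain five to seven lifetimes. The lifetime is the gated centroid minus the dye-calibrated instrument response centroid. Because evidence for this separation comes from one system, we will confirm that saline records are flat within the gate.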